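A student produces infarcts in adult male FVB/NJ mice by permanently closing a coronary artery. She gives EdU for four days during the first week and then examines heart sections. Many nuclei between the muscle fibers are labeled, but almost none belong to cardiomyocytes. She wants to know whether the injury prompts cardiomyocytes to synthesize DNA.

**1. Can she conclude that it does not?**

No. The interstitial signal shows that EdU arrived, but each dose reports only a short period. Cardiomyocytes in this model respond most around days 12–15, and first-week dosing reveals roughly a tenth of that level at best.

**2. How should she repeat the experiment?**

Above all, she should label later, giving 200 µg intraperitoneally each day on days 12–15 and collecting on day 17. She should identify myocyte nuclei with a Tnnt2 intronic probe and calculate the percentage containing EdU separately in each zone. Since support for the exact peak is slim, she can check it with staggered four-day windows spanning three weeks, and must do so if she changes models.

**3. What would success look like?**

Positives will still be scarce, at about one in 200 myocyte nuclei in the border and one in 50 inside the infarct. She needs roughly 5,500 and 1,300 nuclei, respectively, for 20% counting error. Those positives establish DNA synthesis, but leave division unproven.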